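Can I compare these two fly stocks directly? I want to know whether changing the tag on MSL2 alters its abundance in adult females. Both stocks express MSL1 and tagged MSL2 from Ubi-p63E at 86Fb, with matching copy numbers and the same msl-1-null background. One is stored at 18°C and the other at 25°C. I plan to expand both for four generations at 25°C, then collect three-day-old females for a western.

Yes. Temperature becomes a problem when the flies you assay are reared differently: adult msl-1-null females with wild-type MSL1 and MSL2-FLAG driven this way have higher levels of both at 18°C than at 25°C. Mixing those conditions would call for blotting the assayed tissue from each, then trying a common temperature if levels differed.

After four generations at 25°C, though, neither your females nor their parents will have experienced the cold. Copy number, sex and age match too. Run your western as planned, with your usual loading control and replicates.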